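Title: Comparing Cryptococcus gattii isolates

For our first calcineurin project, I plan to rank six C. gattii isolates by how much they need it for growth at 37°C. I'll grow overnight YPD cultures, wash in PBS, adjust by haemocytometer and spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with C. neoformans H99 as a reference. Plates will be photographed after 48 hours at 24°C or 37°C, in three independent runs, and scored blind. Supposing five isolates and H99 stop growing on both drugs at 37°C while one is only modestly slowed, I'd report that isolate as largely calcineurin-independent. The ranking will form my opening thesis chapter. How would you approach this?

A yeast cell spotted onto these plates loses calcineurin activity only if enough drug enters, stays inside and binds its partner protein. FK506 needs FKBP12, cyclosporin A needs cyclophilin A, and each complex must then bind calcineurin. Continued growth at 37°C could therefore mean either that the cell manages without calcineurin or that its calcineurin is still working.

Using both drugs makes a single defective partner protein an unlikely explanation. However, it does not exclude low permeability, active efflux or abundant calcineurin, any of which could leave enough activity under both treatments. H99 and the five sensitive isolates show that the plates are potent, but they cannot show what happens inside the sixth. Its modest slowing fits partial inhibition as readily as partial dependence, and higher doses would face solubility limits and off-target effects.

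Handling seems less troublesome. A brief PBS wash should do little harm, and although cells may divide a little while the plates warm and the drugs enter, this is unlikely to produce substantial growth across a dilution series. Vehicle plates at 37°C reveal intrinsic heat sensitivity, while drug plates at 24°C reveal general toxicity. Rare resistant mutants would appear as scattered colonies rather than evenly growing spots.

The decisive question is therefore how the exceptional isolate behaves when calcineurin is certainly absent. If a deletion mutant fails at 37°C, the drugs were leaving activity intact. If it grows like the treated parent, reduced dependence is supported.

I would run the screen as designed, with one addition before claiming independence: delete the catalytic subunit gene, CNA1, in the outlier and one sensitive isolate, recover the mutants at 24°C, and test them at 37°C alongside complemented strains. Until then, describe the ranking as sensitivity to calcineurin inhibitors. I am confident that the plates alone risk confusing the two explanations, but cannot predict which will hold.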